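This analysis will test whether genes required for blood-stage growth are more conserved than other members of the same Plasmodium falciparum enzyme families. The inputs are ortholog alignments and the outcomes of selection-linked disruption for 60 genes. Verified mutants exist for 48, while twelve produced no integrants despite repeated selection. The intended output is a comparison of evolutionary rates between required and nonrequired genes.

The twelve failures will be classed as undetermined and excluded from the essential group. Construct and locus problems survive repetition and may block roughly one dispensable gene in six, an uncertain rate that we will check using known dispensable targets. About ten failures could therefore be technical, and comparing twelve against 48 might mainly measure ease of targeting. A gene will enter the essential group only when verified conditional inactivation stops proliferation. If too few qualify, we will report that the conservation comparison cannot yet be made.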